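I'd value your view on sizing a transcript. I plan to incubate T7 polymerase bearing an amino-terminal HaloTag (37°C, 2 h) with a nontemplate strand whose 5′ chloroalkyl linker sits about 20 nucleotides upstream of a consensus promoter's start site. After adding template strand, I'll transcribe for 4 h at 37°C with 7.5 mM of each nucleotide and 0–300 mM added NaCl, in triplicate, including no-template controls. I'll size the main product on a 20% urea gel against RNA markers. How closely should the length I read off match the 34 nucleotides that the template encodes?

I'd expect the main band to read close to 34 nucleotides, within roughly one or two. The tether holds the enzyme near the promoter, but the promoter still sets the start site and the end of the template sets the runoff point, so the linker adds nothing to the RNA.

A 20% urea gel can resolve single nucleotides at this size, although absolute sizing is a little looser. Base composition matters, and your transcript's 5′ triphosphate can make it run slightly ahead of markers with other ends. T7 also often adds an untemplated nucleotide or two, so a close doublet wouldn't surprise me.

What about the RNA folding back and priming its own extension? Four hours at high nucleotide concentrations can encourage that, depending on the 3′ sequence, so the low-salt lanes may carry longer bands or a smear. Added salt discourages RNA rebinding while the tether preserves promoter binding, so those products should fade across your series. I'd read the length from the discrete runoff band, which should be cleanest in the higher-salt lanes.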